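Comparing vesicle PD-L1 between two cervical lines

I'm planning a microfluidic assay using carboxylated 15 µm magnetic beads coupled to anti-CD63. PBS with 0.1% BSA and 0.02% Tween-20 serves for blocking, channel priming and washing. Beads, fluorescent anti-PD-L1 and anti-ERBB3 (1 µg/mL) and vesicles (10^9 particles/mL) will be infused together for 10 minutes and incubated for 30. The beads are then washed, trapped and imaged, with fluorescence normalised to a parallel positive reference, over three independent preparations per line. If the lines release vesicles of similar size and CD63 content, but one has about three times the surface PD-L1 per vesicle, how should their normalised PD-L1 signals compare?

Let's imagine we got the wrong ratio while the positive reference looked perfect. That reference shows that capture and staining work, but it cannot tell us whether all the fluorescence arrived on captured vesicles.

Working backwards, we reach the co-incubation, where antibody or vesicles could stick directly to beads. Antibody sticking would add a common background and compress the ratio. To turn threefold into twofold, that background would have to equal the weaker line's entire specific signal. With BSA, Tween, only 1 µg/mL antibody and a wash before imaging, that is unlikely unless PD-L1 is barely detectable. A vesicle-free run would measure it. Modest vesicle sticking matters even less, because those vesicles still carry their own line's PD-L1.

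Could we instead run out of antibody, flattening the brighter sample? At 1 µg/mL we have roughly 4 × 10^12 IgG molecules per mL, or about 4,000 per vesicle. Even hundreds of PD-L1 molecules per vesicle would leave antibody in excess. Binding needn't reach completion either, since both samples should label a similar fraction of their sites in the same time. With matching particle concentration, size and CD63 content, the beads should also capture similar numbers of vesicles.

So we should expect the line with more PD-L1 to give about three times the normalised signal, perhaps slightly less because of residual background. Dividing both by the same reference preserves that ratio, and the plan can go ahead as described.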